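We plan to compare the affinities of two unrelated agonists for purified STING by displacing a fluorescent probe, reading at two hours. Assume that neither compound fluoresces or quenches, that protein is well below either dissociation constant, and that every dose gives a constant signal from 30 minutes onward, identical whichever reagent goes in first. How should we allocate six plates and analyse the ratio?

Optical interference would be most people's concern, but your compounds neither emit nor quench. I would look instead at ranking unrelated molecules under one condition, since that can penalise whichever is further from its best, as alkaline buffer does to RNA polymerases that prefer mild acid.

A shared endpoint causes such trouble in cellular STING reporters, where a slow agonist goes on gaining apparent potency and the ratio drifts with readout time. That requires at least one curve to be still moving. Yours reach the same stable values from either mixing order well before you read, so they are at equilibrium, and a second endpoint would add nothing.

Spend the plates on three independent runs of two, with fresh dilutions each run and both compounds on every plate. Read at two hours, calculate a log affinity ratio for each run, and report the back-transformed mean with its confidence interval.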